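When should agreement reassure me? I've been reading about fluorescence assays of vesicle fusion, where good replicates can give quite another signal once the two vesicle populations exchange labels. Possibly dyes move without fusion, or a few vesicles fuse repeatedly.

Lifespan fits are similarly fragile. A highly significant slowing of aging can disappear in the next cohort, probably because two curve parameters trade off as husbandry alters when animals die. Neither field's internal repeats vary the thing that matters.

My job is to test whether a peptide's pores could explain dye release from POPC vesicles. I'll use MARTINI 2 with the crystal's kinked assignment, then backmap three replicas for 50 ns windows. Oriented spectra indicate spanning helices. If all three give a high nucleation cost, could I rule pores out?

I couldn't. My replicas would share one assignment, like one labelling arrangement or one cohort. A hinge can leave U-shaped peptides stuck in the pore through backmapping, inflating the cost by tens of kJ/mol while the profile stops drifting. I might reject a real route for the dye.

Neither dye arrangement is privileged, but my spectra do favour one assignment. I'll make the helix continuous and let the atomistic peptide bend by itself. Not every lab sees this effect, so I'll tally U-shaped and spanning peptides before and after backmapping, and keep any hinged run as a separately reported sensitivity test.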